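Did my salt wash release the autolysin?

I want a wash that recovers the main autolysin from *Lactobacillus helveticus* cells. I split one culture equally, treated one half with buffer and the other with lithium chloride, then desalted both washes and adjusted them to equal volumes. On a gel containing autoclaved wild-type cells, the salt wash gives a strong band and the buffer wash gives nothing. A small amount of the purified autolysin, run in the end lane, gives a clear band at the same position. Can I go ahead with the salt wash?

**Best answer**

Yes. The straightforward reading is right: salt recovered much more of this activity than buffer did.

Blank lanes become misleading when the enzyme you want cannot visibly clear the embedded material. A minor hydrolase may nick normal walls without dislodging them, probably because cross-links hold the pieces together. For that problem you would try autoclaved cells of a poorly cross-linked mutant from the same background, both with and without their wall polymers.

Your end lane settles the matter. A small amount of your actual target clears wild-type cells in this very gel, so it can both refold and digest the substrate. You have no need for a new substrate strain.

I would proceed as follows.

1. Repeat both washes on a fresh culture, keeping cell mass, time and temperature equal.
2. Desalt them and match their final volumes, as you did before. Residual salt can distort lanes.
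3. Cast your usual gel with washed, autoclaved wild-type cells. About 0.2% weight/volume is customary.
4. Load equal volumes of the washes, a few dilutions of the salt wash, and your purified standard.
5. Renature under the conditions that already worked. For comparing strengths, stop before the bands clear completely, because saturated bands conceal differences.
6. Stain with 1% methylene blue in 0.01% potassium hydroxide, rinse with water, and photograph all lanes together.
7. Run a protein-stained gel to see what else the salt removed. If identity is critical, submit the matching region for mass spectrometry, since hydrolases can migrate together.
8. Check that the desalted extract digests the strain's walls in suspension, then scale up.

Record the buffer wash as having no detectable activity at that position. It could still contain traces of your enzyme or other hydrolases, but neither possibility changes which wash you should choose.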